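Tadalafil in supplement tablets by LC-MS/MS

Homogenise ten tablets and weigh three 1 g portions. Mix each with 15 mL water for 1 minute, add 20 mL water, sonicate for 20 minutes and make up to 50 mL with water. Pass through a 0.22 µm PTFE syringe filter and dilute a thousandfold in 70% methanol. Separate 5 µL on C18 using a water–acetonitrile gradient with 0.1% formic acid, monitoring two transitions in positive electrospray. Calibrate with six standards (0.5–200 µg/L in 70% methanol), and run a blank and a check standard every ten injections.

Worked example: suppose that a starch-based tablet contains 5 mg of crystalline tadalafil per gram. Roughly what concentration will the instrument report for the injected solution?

Let's follow the mass. Our 1 g portion holds 5 mg of tadalafil. If it all dissolved in 50 mL, we would have 100 mg/L, and the thousandfold dilution would give 100 µg/L.

Now we set that beside what water can hold. Crystalline tadalafil dissolves to only roughly 2–3 mg/L, and it is effectively un-ionised at ordinary pH. Our 50 mL therefore saturates at about 0.1–0.15 mg, some thirty to fifty times short of what we need. Sonication gets us to saturation faster, but neither modest warming nor starch will close that gap.

We then filter off the undissolved crystals, so the methanol arrives too late to help. Adsorption to PTFE could lower the result further, but it can only act on the few percent that dissolved. Our calibrants and check standards never go through the extraction, so they will look fine.

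We should expect the instrument to report roughly 2–3 µg/L instead of 100 µg/L. That sits within the calibration range and back-calculates to a believable but wrong 0.1–0.15 mg/g. To fix it, we extract with methanol or acetonitrile-rich solvent before filtering, then confirm recovery by re-extracting the residue and spiking blank matrix with solid tadalafil at 5 mg/g.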